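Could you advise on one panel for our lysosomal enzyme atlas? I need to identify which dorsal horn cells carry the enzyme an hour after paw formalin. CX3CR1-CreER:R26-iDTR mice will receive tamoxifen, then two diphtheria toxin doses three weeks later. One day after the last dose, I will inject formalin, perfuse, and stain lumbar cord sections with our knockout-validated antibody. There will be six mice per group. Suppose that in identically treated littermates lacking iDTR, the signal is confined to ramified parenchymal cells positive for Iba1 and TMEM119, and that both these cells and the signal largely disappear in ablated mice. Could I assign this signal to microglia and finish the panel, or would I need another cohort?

It helps to begin with which cells become sensitive to the toxin. Tamoxifen switches on the receptor in CX3CR1-expressing cells, including microglia, some circulating monocytes, and macrophages around vessels and in the meninges. During the three-week wait, the monocytes are largely replaced from unrecombined precursors. Microglia and the long-lived border macrophages stay sensitive, so ablation alone cannot tell those two apart. Your staining can, because border macrophages lie outside the parenchyma and normally lack TMEM119.

Next come the toxin and the formalin. Killing microglia can disturb astrocytes and alter the response to a painful stimulus, so a signal in some neighbouring cell could disappear indirectly. That would matter if its disappearance were your only evidence. Here, though, you see where the signal sits in littermates whose microglia are intact, and those animals also control for tamoxifen and toxin exposure. One hour after formalin is far too short for incoming monocytes to become ramified, TMEM119-positive cells.

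Then consider the enzyme itself. Lysosomal enzymes can be secreted by one cell and taken up by another, so finding the protein does not establish where it was made. Your atlas asks which cells carry it, however, and the answer is the same either way.

Last come perfusion and staining. Perfusion removes blood cells, which you do not want to count, and fixation holds the protein in place through the washes. Microglial lysosomes can autofluoresce, and Fc receptors can bind antibodies, but both would persist in knockout tissue, so your validation addresses them. Other cells may hold amounts below detection, which does not change whose signal you see. Six mice per group is reasonable for so clear a pattern.

Yes, assign the signal to microglia and finish the panel, with no further cohort. Given the results you describe, I would be confident in that reading, because location, shape, two markers and loss on ablation all agree.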